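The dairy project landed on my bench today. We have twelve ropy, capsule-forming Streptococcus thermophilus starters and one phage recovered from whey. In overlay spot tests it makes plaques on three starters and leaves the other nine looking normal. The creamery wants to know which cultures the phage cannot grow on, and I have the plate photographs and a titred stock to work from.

A plaque appears only when successive rounds of infection destroy enough cells in agar to leave a hole. My nine blanks show that this didn't happen, which leaves open what happens in liquid. Acinetobacter baumannii can amplify phages in broth despite blank lawns. Capsule changes might explain that, but the cause is unproven, and I'll have to test whether these starters behave similarly.

What I need most is a count of progeny on one of the three starters that show plaques. Further overlays of the nine would share the original weakness, and normal growth wouldn't exclude infection.

I'll inoculate triplicate tubes of lactose M17 with calcium at 1:100, add 10^4 PFU/ml, and incubate as usual for three days with daily hundredfold subcultures. Each day's culture gets filtered and titred on that permissive starter. Alongside go a known host, cell-free phage, and uninfected starters, in case they release something that attacks the indicator.

After k subcultures, leftover phage cannot exceed P0/100^k, so about 1 PFU/ml after two. Titres staying far above that, with sound controls, identify a host. If only one tube rises, or the rise comes late, I'll suspect a mutant and restart from stock.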